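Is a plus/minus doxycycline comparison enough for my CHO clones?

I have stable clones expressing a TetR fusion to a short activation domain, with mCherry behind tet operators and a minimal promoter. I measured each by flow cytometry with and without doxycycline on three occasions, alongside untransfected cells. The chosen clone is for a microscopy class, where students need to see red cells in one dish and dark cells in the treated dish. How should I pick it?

Compare each clone with itself, on and off the drug, just as you planned. Subtract the untransfected mean from both readings, then calculate percent repression as 100 × (1 − treated / untreated). Shortlist clones that are consistently bright without doxycycline and close to background with it.

This comparison does become a problem when someone uses it to claim that the attached domain activates transcription. Doxycycline dislodges the whole protein, and in at least one setting, a Plasmodium berghei reporter, TetR gives expression with nothing attached. Such a claim needs a matched, single-copy line expressing only TetR.

Your class needs a red dish and a dark dish, so you are attributing nothing to the domain. Whichever part of the protein drives mCherry, you would choose the same clone, and your existing measurements answer the question.

Look at the best candidates on the classroom microscope, because excellent repression is no use if the untreated cells are too faint. Start treatment several days ahead so that existing mCherry has time to dilute away.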